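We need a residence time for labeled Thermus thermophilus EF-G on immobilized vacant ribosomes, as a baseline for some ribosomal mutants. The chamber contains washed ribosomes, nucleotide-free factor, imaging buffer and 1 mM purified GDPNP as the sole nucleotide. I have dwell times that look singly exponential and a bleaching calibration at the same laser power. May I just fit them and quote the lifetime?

Yes, the ordinary fit is appropriate. A GDPNP lifetime can depend on the nucleotide ratio when GTP is also present, because bound EF-G appears to exchange analog for GTP and leave after hydrolysis. Your chamber contains only GDPNP, so that rescue cannot occur and there is no ratio to vary.

Fit one exponential by maximum likelihood, treating events cut off by the movie's end as censored. Correct it using 1/τ = 1/τobserved − 1/τbleach. Report τ with its confidence interval, temperature and GDPNP concentration, then measure the mutants under the same conditions.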